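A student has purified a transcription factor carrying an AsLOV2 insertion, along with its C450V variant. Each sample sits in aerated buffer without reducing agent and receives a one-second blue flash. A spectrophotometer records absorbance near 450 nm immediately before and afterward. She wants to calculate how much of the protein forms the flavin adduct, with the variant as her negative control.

Start from what produces the signal. For concentration c, path length l and adduct fraction f, absorbance is A = cl[(1 − f)ε_dark + fε_adduct]. Subtracting this from the initial absorbance, clε_dark, and rearranging gives

f = (A_before − A_after)/[cl(ε_dark − ε_adduct)].

The adduct requires Cys450, so f is zero for C450V.

A cellular reporter behaves differently because it sums protein activity over time. During overnight illumination, C450V can still change that output tenfold or more, possibly by signaling through flavin photoreduction. Q513L is the better first dark-state control there, although findings vary among labs and each fusion needs its own light and dark comparison.

Here the measurement is the adduct itself, after a single flash. No downstream product accumulates, and C450V removes exactly the reaction being measured. She should therefore keep her control. She can record both proteins at matched flavin concentrations, subtract the buffer blank, confirm that the variant's trace stays essentially flat, and calculate f for the parent from the equation above.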